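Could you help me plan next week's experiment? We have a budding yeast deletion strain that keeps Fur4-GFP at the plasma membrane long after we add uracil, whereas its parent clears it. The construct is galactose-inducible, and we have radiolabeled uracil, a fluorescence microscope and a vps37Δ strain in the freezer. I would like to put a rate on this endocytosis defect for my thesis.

Your strain may internalize Fur4 normally and then send it back. Uracil permits that recycling, so timing clearance with uracil alone cannot give an internalization rate. Cycloheximide triggers endocytosis while blocking detectable return.

First verify the block, since the evidence for it is narrow. Induce vps37Δ cells with galactose for 90 minutes, chase with glucose for 20, and remove carbon for about 60. Restore glucose with or without 0.1 mg/ml cycloheximide. Surface fluorescence and uptake should recover within an hour only without the drug.

Next, induce and chase your mutant and its parent, leaving Fur4 at the surface. Give each either 40 µg/ml uracil or cycloheximide, and follow them for up to two hours. For the cycloheximide cultures, plot percent initial uptake on a log scale against time.

A shallower mutant slope points to impaired internalization. Matching slopes, with delayed clearance in uracil, point to increased recycling, although a subtle internalization defect remains possible. Because the triggers differ, also check that surface Fur4 ubiquitination is normal and that your deletion does not worsen an ESCRT mutant's 5-fluorouracil sensitivity.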